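If you study biofilms, you naturally assume that cells on the floor of your flow chamber are attached. Some have merely settled, and unless you flush them away, a mutant that hardly sticks looks moderately competent.

Now think of culturing a mashed lymph node. Bacteria caught in its outer capsule and vessels grow alongside those from the interior, so even a strain that stays outside seems to have entered. Both methods flatter poor colonisers by counting whatever is close by.

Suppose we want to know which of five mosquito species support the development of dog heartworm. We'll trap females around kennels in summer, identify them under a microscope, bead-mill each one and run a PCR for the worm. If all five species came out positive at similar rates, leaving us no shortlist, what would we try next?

Once again we'd be inferring colonisation from an undivided sample. Any mosquito can swallow larvae from an infected dog. Those larvae are our settled cells, and the gut is our capsule, so a dead-end species could look like a good host.

We can't flush the gut, but tsetse offer another answer. There, trypanosome DNA from a meal reportedly survives up to eight days in abdomens and only 24 hours in heads. So you extract head plus proboscis, which still detects Sodalis, T. vivax, T. congolense and, unexpectedly often, T. brucei.

For our mosquitoes, residue is only a suspicion, and we can't borrow those timings. Test paired heads and abdomens, using a fresh blade each time. Abdomen-only positives may be residue or immature infections, while infective larvae migrate forward. Build your shortlist from the heads with their mouthparts.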